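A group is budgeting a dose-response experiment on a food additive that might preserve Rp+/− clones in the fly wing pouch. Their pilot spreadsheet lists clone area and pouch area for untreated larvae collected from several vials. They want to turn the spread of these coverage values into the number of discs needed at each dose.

Each disc comes from a male, with mean coverage M, or a female, with substantially higher mean F. With male fraction p, the pooled mean is pM + (1 − p)F, so changing p imitates a dose effect. Pooled variance equals the weighted within-sex variance plus p(1 − p)(F − M)², which inflates the required sample.

Therefore repeat the pilot with sexed larvae, which also checks this single-laboratory finding. Size the experiment from one sex's variance, with same-sex controls per batch. Budget separately for scoring border apoptosis, which has no detectable sex gap, because coverage alone cannot establish killing.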